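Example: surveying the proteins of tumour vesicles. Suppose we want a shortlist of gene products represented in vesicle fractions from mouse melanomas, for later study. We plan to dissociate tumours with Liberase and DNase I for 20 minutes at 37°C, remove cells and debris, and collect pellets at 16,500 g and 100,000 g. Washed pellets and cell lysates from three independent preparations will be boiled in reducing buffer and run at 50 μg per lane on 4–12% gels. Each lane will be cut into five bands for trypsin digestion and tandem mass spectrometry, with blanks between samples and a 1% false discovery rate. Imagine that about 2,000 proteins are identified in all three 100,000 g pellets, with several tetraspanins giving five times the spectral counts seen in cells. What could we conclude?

Proteins in these pellets have met Liberase and tumour proteases, and exposed ones may be clipped more than proteins sheltered inside cells. Peptide identification would then count some fragments alongside intact molecules. However, a fragment still identifies its gene product, so even extensive clipping would not invalidate this shortlist. A 20-minute digestion is more likely to lose some surface proteins than to create false entries.

The comparison with cells also involves different mixtures. Equal loading cancels total protein mass, but a simpler mixture gives each protein more chances of being sampled. That makes spectral ratios approximate, although it is unlikely to explain a fivefold rise across several tetraspanins without real enrichment.

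Finally, the pellets can contain stromal vesicles, membranes from broken cells and co-sedimenting complexes, all of which would recur across preparations. These matter for assigning origin, but they are still constituents of the fraction being surveyed.

The result therefore supports a shortlist of about 2,000 gene products reproducibly represented in the 100,000 g fraction, with tetraspanin enrichment consistent with a fraction enriched in small extracellular vesicles. That meets the stated aim. Whether a chosen candidate is full length, vesicle-enclosed or melanoma-derived belongs to the later study.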